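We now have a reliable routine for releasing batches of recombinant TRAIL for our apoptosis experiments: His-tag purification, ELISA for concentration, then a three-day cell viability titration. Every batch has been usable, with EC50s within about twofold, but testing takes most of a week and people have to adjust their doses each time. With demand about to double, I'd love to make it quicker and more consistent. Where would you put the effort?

I'd put the effort into making fewer, larger lots. Your process works, and a twofold EC50 spread is not far from ordinary cell assay variation, so some of that dose adjustment may be chasing noise.

1. Make or pool enough for about six months at the new demand, and test it once. Freeze single-use aliquots at -80°C in low-binding tubes, with 0.1% BSA if your experiments allow, and recheck potency at three months.

2. Reserve one good lot as a reference and run it on every plate. Relative potency cancels much of the daily variation. Testing that lot on three separate days will also show how much of your spread comes from the assay.

3. Shorten the titration to 18 to 24 hours, since TRAIL acts quickly. Use banked sensitive cells, eight to ten threefold dilutions in triplicate and an ATP readout, and compare it with the old assay on three retained batches before switching. A 4 to 6 hour caspase-3/7 assay is an alternative if you need same-day release.

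4. Set an acceptance window, perhaps 70 to 140% of reference if assay precision supports it, and let everyone keep the same dose within that.

If real batch differences remain, check size exclusion profiles, because ELISA won't distinguish trimer from aggregates with different potency. Avoid EDTA too, as the active trimer needs its bound zinc.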